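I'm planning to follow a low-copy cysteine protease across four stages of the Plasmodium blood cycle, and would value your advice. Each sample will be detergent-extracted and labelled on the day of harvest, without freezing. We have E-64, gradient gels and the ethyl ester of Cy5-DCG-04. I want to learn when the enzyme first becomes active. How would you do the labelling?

Loss of activity in storage would be most people's concern, but you are working with fresh material.

I'd think about who performs the last chemical step. When a reagent is disguised to get it through a membrane, intact cells normally remove the disguise. Dissolve those cells first, and it may never be removed efficiently.

Here that leaves you labelling with an ester, which is less selective in these extracts than its acid, probably because it lacks a carboxylate that aids binding in the active site. Most of its bands can be nonspecific when targets are rare. Your earliest, weakest signal could be lost among them, and you would date the onset of activity too late.

I would hydrolyse a fresh portion of probe for every harvest to improve specificity. Incubate it at 100 µM in 10 mM NaOH and 10% DMSO for one hour, keeping that time identical for all four stages. Then use the resulting free acid at 1 µM for an hour, at pH 5.5 with 2 mM DTT. Pair each stage with a sample given 10 µM E-64 for 30 minutes beforehand, and score onset from the competed band alone.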